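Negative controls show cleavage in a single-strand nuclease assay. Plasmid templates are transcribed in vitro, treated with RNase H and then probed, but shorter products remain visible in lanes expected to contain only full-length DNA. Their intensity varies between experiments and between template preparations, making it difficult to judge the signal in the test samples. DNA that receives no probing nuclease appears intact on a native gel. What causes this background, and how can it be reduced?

The likeliest cause is nicks in the template. Single-strand nucleases such as S1 cut opposite nicks and gaps, turning damage that is invisible on a native gel into shorter fragments. This also explains the variation between preparations. Excess nuclease adds to it by attacking transiently unpaired, AT-rich regions, and incomplete hybrid removal is the next possibility. Where an R-loop starts at a nontemplate nick, the displaced strand can also pair with itself, so RNase H may uncover a cleavable gap.

To distinguish these, titrate the nuclease in threefold steps on untranscribed DNA and on transcribed DNA with and without RNase H. Also run unprobed template on an alkaline gel, where nicks appear as shorter strands. Cleavage of untranscribed DNA implicates the template or dose, whereas background that requires transcription suggests residual hybrids or, especially if RNase H increases it, a displaced strand that has failed to reanneal. Such gaps may be short-lived, so also try both enzymes together.

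For damaged templates, start from fresh, predominantly supercoiled plasmid, keep alkaline lysis brief, and avoid UV exposure and prolonged restriction digestion. Linearize before probing where possible, since supercoiling itself creates sensitive sites. Use the lowest nuclease dose that detects a positive control, keeping DNA mass, salt, time and temperature fixed. For residual hybrids, confirmed by S9.6 antibody supershift, increase the RNase H treatment and deproteinize before probing. Remove free RNA consistently too, because it competes for the nuclease.

If the template is deliberately nicked, some background is unavoidable, and RNase H treatment may not give a true negative. Subtract the cleaved fraction of a matched untranscribed control from the same preparation, or use nondenaturing bisulfite probing if that background overwhelms the signal.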